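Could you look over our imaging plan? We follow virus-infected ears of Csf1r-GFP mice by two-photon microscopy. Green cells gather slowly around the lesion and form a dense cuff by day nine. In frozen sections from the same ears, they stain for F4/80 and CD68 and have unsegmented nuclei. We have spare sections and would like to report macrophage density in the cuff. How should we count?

None of your channels shows Ly6G. In infected skin, Ly6G+ cells that probably do not derive from monocytes can share every feature you describe, including late arrival.

Stain the spare sections for Ly6C and Ly6G, using clone 1A8 because Gr-1 binds both antigens. Count Ly6G+ and Ly6G− green cells separately in confocal stacks, and include only Ly6G− cells bearing your macrophage markers in the monocyte/macrophage density. Ideally, check CX3CR1 in separate reporter mice, where absent signal argues against monocyte origin. This phenotype is documented mainly in one viral model, so let your staining decide whether it matters here.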